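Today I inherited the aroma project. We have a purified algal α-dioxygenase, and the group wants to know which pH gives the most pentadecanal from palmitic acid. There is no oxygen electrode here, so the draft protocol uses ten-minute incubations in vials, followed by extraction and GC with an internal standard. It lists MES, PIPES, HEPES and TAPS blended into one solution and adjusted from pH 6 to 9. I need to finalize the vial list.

Each peak area comes from aldehyde that accumulated while the enzyme sat in buffer, so it records the buffer's influence together with that of pH. My internal standard corrects for extraction, but cannot restore product that was never made. PIPES and HEPES can inhibit α-dioxygenases, and MES and TAPS are unvalidated. Blending them puts suspects in every vial, with effects that may shift as they deprotonate. Scaling to the largest peak won't reliably remove that.

I'll give each vial just one buffer at 0.1 M, using acetate for pH 6, Tris–HCl for 7, 8 and 9, and glycine–NaOH for 9 and 10. Phosphate can inhibit too, so it is no substitute. I'll hold Triton X-100 at 1%, confirm that product rises linearly over ten minutes, and check final pH and spiked aldehyde recovery in each buffer.

Little is known about most homologues, so I'll also run the blend beside Tris at pH 7, 8 and 9. Every buffer gets its own line on the graph, and I'll read gaps at equal pH as buffer effects.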